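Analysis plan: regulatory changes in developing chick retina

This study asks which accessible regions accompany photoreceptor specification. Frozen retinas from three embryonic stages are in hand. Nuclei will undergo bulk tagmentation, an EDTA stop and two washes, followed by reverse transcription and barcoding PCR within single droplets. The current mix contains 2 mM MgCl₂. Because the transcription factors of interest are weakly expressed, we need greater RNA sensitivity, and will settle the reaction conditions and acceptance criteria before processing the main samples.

Rationale. Selecting conditions on RNA alone would favor more magnesium and longer reverse transcription, both of which depress the ATAC fraction of reads in peaks (FRiP). The likely explanation is carryover through the washes: reactivated Tn5 cuts DNA from lysed nuclei, while free adapters prime unwanted amplification. We will raise magnesium and suppress both processes.

1. Intended chemistry. Droplets will contain 4 mM MgCl₂, 1 µM decoy duplex that no assay primer can amplify, and 0.5 µM adapter-complementary blocker with a blocked 3′ end. Both additives will enter the master mix before encapsulation. All concentrations are final.

2. Other components. We will use 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, with enzymes, primers and RNase inhibitor.

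3. Incubation. Reverse transcription will run for 90 minutes at 42°C. Tn5 gaps will be filled before any denaturation.

4. Pilot. One nuclei preparation will supply five arms: 2 mM MgCl₂, 4 mM alone, 4 mM with decoy, 4 mM with blocker, and 4 mM with both. This is necessary because support for the chemistry comes from mouse material.

5. Primary comparison. At matched depth, we will calculate RNA UMIs per nucleus and FRiP, defined as ATAC reads within a common peak set divided by all retained ATAC reads.

6. Acceptance. The supplemented mix must approach the FRiP of the 2 mM arm, retain the RNA yield of 4 mM alone and leave barcoding unimpaired. Either additive may suffice. We will default to both without assuming synergy.

7. Read assignment. Cross-modality reads will be identified by the constant sequence after the barcode, counted and removed. We will aim for roughly half a percent, with under 0.1% of ATAC fragments spanning splice junctions. Passing cannot substitute for step 6, because genomic background escapes these checks.

8. Revisions. New primers or Tn5 loads will require retitrating the additives. Nucleotides bind magnesium, so changing them will require retitrating MgCl₂.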